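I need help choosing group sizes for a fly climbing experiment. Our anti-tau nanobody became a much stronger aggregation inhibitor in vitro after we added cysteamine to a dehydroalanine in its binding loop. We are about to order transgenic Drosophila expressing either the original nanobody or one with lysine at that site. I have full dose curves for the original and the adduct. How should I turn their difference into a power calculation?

That difference cannot support your calculation, because the flies will make a protein you have not tested. Assume for now that lysine offers no advantage, and allow that it could be worse. Your adduct contains D and L forms at the modified residue, and its loop may have been rearranged by the reactions. Flies will install only L-lysine. Evidence on such transfers is sparse, and neither explanation is confirmed.

Before ordering the lines, purify the lysine nanobody and put half through the modification procedure to check for an effect of processing. Assay both halves beside the original and the adduct across the same concentrations. Compare nucleation effects using unseeded curves, and elongation using about 30% preformed seeds.

If untreated lysine protein matches the adduct in potency and mechanism, make the flies. Then calculate group sizes from pilot climbing variability and the smallest benefit worth detecting. If it shows no gain, adding flies will not rescue the design, and testing your improvement will require a system where you can deliver the modified protein directly.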